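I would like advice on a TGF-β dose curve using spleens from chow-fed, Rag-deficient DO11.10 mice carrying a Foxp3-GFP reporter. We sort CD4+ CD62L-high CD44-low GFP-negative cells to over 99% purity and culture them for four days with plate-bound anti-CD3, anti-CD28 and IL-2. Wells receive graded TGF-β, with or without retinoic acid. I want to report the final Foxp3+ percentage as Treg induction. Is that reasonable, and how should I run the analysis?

Foxp3+ cells appear in these cultures when naive T cells receive receptor stimulation together with TGF-β and IL-2, and retinoic acid can enhance that conversion. The endpoint becomes ambiguous if the starting material already contains Tregs that could expand.

That is a concern with intestinal samples from this strain. Even without ovalbumin, their Treg percentage can surpass wild type, although the thymus has essentially none and the spleen very few. Those cells depend partly on diet and look thymic by Helios, Neuropilin-1 and DNA demethylation. Not every lab finds them, so anyone studying the gut should check untreated animals for each tissue and diet.

Your input, however, is sorted naive, Foxp3-negative spleen cells. Existing Tregs have been removed, and the cultures never encounter the gut environment. You can read the result as induction and use the standard procedure.

1. Save the post-sort purity measurement as your day-zero record.
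2. Divide each mouse's cells among all conditions at equal density, keeping stimulation, IL-2 and serum lot constant.
3. Include wells with no added TGF-β, both with and without retinoic acid, and match the solvent concentration throughout.
4. On day four, gate live, single CD4+ cells and measure GFP. Set the boundary with similarly activated cells lacking the reporter, and apply it to every condition.
5. Calculate induction as 100 times the GFP+ CD4+ count divided by the total live CD4+ count. Record viable yield as well, because treatments can alter growth and survival.
6. Average replicate wells within each mouse, and treat independent mice as your biological replicates.
7. Plot induction against TGF-β concentration and compare the curves with and without retinoic acid, pairing by donor.

There is no need to change the donors' chow or add a depletion experiment. Report the outcome as in vitro Foxp3 induction, as you proposed.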